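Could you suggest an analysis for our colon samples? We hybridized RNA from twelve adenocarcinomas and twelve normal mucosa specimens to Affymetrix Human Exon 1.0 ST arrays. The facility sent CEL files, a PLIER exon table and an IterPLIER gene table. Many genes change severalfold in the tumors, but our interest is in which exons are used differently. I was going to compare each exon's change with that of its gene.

First, rebuild both tables from the CEL files with RMA. IterPLIER gene changes tend to exceed PLIER exon changes, so your current tables would make ordinary exons look skipped in up-regulated genes and included in down-regulated ones.

Run `apt-probeset-summarize -a rma` twice, giving core probesets to `-s` for exons and core meta-probesets to `-m` for genes. Both outputs are already log2 and need no offset.

Add `-a dabg` and antigenomic background probes to the exon run. An exon is present in a group if p < 0.05 in at least six of its twelve samples. Retain uniquely hybridizing exons present in either group, from genes with at least half their exons present in both.

Subtract gene from exon signal in every sample, and test tumor against normal. The group difference is the splicing index, SI = ΔE − ΔG.

Before reading the hits, plot SI against ΔG. The correlation should be near zero. RMA removes this bias but is not proven to identify individual events better, so confirm candidates by RT-PCR.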